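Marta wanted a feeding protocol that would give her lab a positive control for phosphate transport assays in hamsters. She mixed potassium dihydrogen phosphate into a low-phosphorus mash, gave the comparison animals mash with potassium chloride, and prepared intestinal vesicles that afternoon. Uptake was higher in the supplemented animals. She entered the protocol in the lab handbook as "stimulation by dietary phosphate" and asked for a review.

The entry should read "response to a KH2PO4 diet" for now. That salt acidified the mash, whereas potassium chloride controlled only the cation. Marta should add a group fed roughly three moles of dibasic phosphate per two of monobasic, at equal total phosphorus. She should bring that mash and the base to pH 7.2, checked in identical slurries, and keep cations balanced. Stimulation by both supplements would support phosphate, while stimulation by the original alone would implicate its formulation. The rat evidence is limited and inconsistent, so hamsters need their own test.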